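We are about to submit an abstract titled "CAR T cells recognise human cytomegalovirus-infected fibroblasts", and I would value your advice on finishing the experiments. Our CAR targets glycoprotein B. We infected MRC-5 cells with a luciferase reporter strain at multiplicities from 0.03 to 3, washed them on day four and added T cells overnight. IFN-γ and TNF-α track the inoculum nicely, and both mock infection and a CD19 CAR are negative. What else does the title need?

Free cytomegalovirus particles carry glycoprotein B and can activate a CAR with no target cell present. Your fibroblasts keep shedding them after the wash, so the trend and both negative controls could arise without infected-cell recognition. Whether your construct responds this way needs checking.

1. Most importantly, set up fibroblast-free wells of 50,000 T cells with purified virions at zero and 0.5–8 infectious units per cell. Compare your CAR with CD19 CAR and non-transduced cells, using anti-CD3/CD28 as a positive control. Cytokines at 24 hours from your CAR alone indicate that it senses virions.

2. Run qPCR on supernatants from every multiplicity and compare responses at matched genome counts. Similar outputs mean virions might explain the result. Avoid subtraction, as the effects may not be additive.

3. Confirm glycoprotein B on unpermeabilised day-four cells.

4. Coculture for six hours and divide released luciferase by that from infected fibroblasts alone. Exceeding the non-transduced ratio indicates specific lysis.

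Keep the title if steps 3 and 4 succeed. Meanwhile, write that the cytokines reflect cellular antigen, virion antigen or both.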